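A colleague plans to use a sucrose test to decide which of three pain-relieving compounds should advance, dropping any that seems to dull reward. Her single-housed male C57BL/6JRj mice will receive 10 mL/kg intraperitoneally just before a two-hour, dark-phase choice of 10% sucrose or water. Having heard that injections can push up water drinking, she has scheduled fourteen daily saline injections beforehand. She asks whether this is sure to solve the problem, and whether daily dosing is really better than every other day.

She can expect it to work under these conditions, but reaching day fourteen does not guarantee that her mice are ready. Their water intake on injected days must decide that.

Nor is daily spacing known to be superior. Water rises on injection days with an alternate-day schedule and returns to baseline when daily injections follow, but by then the mice also have more experience of being injected. The contributions of spacing and experience cannot be separated from that pattern.

She should add three or four stable uninjected sessions at the start, then give each saline dose immediately before a drinking session. Three consecutive sessions with water inside the original range are a sensible guide to readiness. If water stays elevated, she should extend the schedule. Injections should run up to the compound day, with the last sessions serving as baseline.

Her selection also needs a same-day vehicle group and separate analyses of both fluids, since extra water alone could make a good candidate look anhedonic. She should keep the daily schedule and let water intake set the test date.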